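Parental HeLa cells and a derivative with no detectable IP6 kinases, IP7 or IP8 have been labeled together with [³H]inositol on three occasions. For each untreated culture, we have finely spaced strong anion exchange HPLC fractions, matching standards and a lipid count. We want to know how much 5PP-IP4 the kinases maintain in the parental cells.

Integrate the 5PP-IP4 position alone, because the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak rises in knockouts and would mask the loss. Divide by lipid counts.

The parental signal contains product P plus an apparent co-eluting unknown U, so W = P + U overstates the product. The knockout leaves K = U. Therefore P = W − K, and its share is 1 − K/W.

That share can be most of the peak, even without treatment. If U rises in knockouts, you underestimate it. Evidence across cell lines is lacking, so calculate it in each of your experiments.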